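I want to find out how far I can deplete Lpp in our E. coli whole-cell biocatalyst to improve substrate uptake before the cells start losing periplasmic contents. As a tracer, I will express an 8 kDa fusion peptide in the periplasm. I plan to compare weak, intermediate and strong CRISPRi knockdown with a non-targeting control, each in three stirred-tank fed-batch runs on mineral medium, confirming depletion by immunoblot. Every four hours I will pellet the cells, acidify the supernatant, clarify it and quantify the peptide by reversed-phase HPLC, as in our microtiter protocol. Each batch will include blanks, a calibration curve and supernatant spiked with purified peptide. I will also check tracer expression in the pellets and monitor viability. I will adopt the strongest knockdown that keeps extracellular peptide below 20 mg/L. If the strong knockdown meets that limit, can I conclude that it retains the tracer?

A low reading means little peptide was dissolved in the liquid I sampled, and that equals little leakage only if escaped peptide stays there. Poor expression could give a false pass, but the pellet check covers that. The immunoblot covers failed knockdown, and lysis would tend to raise the reading. Loss of free peptide during acidification and clarification should show in the spiked supernatant, provided I spike before adding acid.

That spike, though, never spends any time in the reactor. My microtiter protocol comes from wells with no sparging, whereas these tanks push bubbles through the broth for many hours. A small peptide with any hydrophobic surface could adsorb to them, rise into the foam and end up as a deposit on the wall, headplate or exhaust filter. Mineral medium offers little competing protein at first. Peptide could leak steadily while the liquid stays below 20 mg/L and every analytical control passes.

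It could also be cut by proteases into fragments that no longer elute in my peak, or stick to cells and be counted in the pellet as though retained. Lpp depletion encourages vesicle shedding too, and peptide inside vesicles might be discarded with the acid precipitate, unlike a free spike.

What bothers me most is that these losses need not be equal across strains. A leakier envelope should release more protease and more foam-stabilizing material, so the strong knockdown could be best at hiding its own leakage. Three runs would simply reproduce that bias, and a full pellet would not expose it while synthesis keeps replacing what is lost. I am confident of this gap in the logic, though I can't yet tell how large the loss is.

So I cannot conclude retention from that limit alone. Before adopting the strong knockdown, I will run it once without the tracer gene under the same aeration and feed, add purified peptide to 20 mg/L at high cell density, and follow its recovery over several sampling intervals. In the real runs, I will also immunoblot collected foam, wall rinses and unacidified supernatant. If the added peptide persists and those fractions reveal little that HPLC missed, I can reasonably accept a low reading as retention.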